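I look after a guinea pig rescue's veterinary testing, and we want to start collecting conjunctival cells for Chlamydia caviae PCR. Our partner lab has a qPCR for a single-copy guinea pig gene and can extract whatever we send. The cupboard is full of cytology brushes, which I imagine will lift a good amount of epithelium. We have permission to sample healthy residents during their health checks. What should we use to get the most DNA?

Start with a small flocked swab, and check it against a brush that safely fits the eye. In healthy cats, soft flocked swabs yield severalfold more host DNA than cervical brushes. Scraping power is only part of recovery, which also requires reaching the mucosa, keeping hold of cells and shedding them into buffer. The advantage may differ in guinea pigs or with miniature brushes, so measure it.

Toss a coin to allocate each animal's eyes to the two devices. Use only PCR-negative animals without conjunctivitis, as inflammatory cells inflate host DNA. Estimate the SD of the paired Ct differences from your first animals, then aim for 8 × (SD/smallest worthwhile difference)² + 2 usable pairs.

Ask the lab for identical processing, duplicate host-gene reactions and a standard curve giving efficiency E as a fraction. Take brush Ct minus swab Ct per animal, inspect for normality and use a paired t-test. Raising (1 + E) to the average difference gives the swab's relative yield. Whether it finds more infections must be tested separately in infected guinea pigs.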